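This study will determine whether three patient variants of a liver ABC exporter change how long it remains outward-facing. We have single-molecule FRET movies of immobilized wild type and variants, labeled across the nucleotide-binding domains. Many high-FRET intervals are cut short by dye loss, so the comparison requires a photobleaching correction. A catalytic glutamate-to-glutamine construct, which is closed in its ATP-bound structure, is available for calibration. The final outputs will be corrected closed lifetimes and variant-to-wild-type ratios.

The duration of high FRET in the calibration construct will not be assumed to equal dye lifetime. A structure shows that closure is common, but the construct may reopen as quickly as wild type. If it opens every half minute and the dyes last a minute or two, counting openings as bleaching inflates the bleaching rate severalfold. Subtracting that rate would exaggerate lifetimes, distort ratios and possibly yield negative opening rates.

**Samples.** We will compare the catalytic mutant, wild type with 1 mM orthovanadate, and untrapped wild type. Each will contain 5 mM Mg-ATP and saturating substrate throughout imaging. Both traps need testing because their performance depends on the transporter, and vanadate sometimes leaves most molecules open.

**Acquisition.** Preincubation will begin at fifteen minutes. This duration is unvalidated, so we will sample new fields until high-FRET occupancy plateaus. Recordings must substantially exceed the untrapped closed dwell. If that requires longer frames and weaker illumination, the variants will be recorded again at matching settings, recognizing that brief openings may be missed.

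**Classification.** Reversible FRET drops will count as openings, and irreversible signal loss as bleaching. Molecules that never close during long recordings will be tallied and omitted from kinetic fits.

**Reference qualification.** We will report occupancy and closed lifetime for all three samples, using 1/τ_closed = 1/τ_observed − k_bleach, where observed dwells end by either route. A persistent reference must clearly outlast untrapped wild type and keep half its molecules closed through a recording of length T, requiring τ_closed > T/ln 2.

**Fallback.** If neither trap qualifies, k_bleach will be the number of bleaching events during closed segments divided by total observed closed time. Segments ending in opening will be censored, contributing time but no bleaching event.

**Comparison.** We will apply the same correction to each variant and calculate its lifetime ratio to wild type. Confidence intervals will come from resampling molecules within preparations, re-estimating bleaching each time.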